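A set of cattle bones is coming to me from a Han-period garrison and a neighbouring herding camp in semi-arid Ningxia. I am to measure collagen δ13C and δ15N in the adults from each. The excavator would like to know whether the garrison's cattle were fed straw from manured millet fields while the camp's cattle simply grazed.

Most people would test whether both isotopes are higher at the garrison and stop there. Wild grazing could pass that test, since annual C4 herbs hereabouts average about 2‰ more in leaf δ15N than biennial and perennial C3 herbs. Because labs' results conflict, I'll get my own C4-minus-C3 figure from neighbouring unmanured plants. I'll estimate each herd's C4 nitrogen share from δ13C and plant nitrogen content, then remove that figure times the difference in shares from the δ15N gap. I'll suggest manuring only if a clear surplus survives.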